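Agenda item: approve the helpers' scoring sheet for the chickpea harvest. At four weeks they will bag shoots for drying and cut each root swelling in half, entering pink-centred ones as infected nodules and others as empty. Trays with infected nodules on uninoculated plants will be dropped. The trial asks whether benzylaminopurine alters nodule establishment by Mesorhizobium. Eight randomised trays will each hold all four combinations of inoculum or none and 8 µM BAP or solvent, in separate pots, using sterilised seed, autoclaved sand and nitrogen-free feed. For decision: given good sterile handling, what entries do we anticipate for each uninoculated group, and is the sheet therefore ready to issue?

With sterilised seed, autoclaved sand and good handling, uninoculated solvent plants should have essentially no swellings and no infected entries. Uninoculated BAP plants are different. Cytokinin acts downstream of bacterial signalling to initiate nodule development, so supplying it can produce nodule-like structures without any bacteria, particularly under nitrogen starvation.

The sheet handles these correctly only if their centres are never pink. The colour rule comes from ordinary nodules, where rhizobia initiate the organ and leghaemoglobin indicates that the symbiosis is active. In that setting, the plant's nodule programme and bacterial occupation go together. BAP can separate them. Leghaemoglobin is encoded by the plant and might be expressed in a hormonally induced organ, while cytokinin can also promote reddish flavonoid pigmentation. Many such swellings may be pale, but pink ones cannot be excluded, so the uninoculated BAP group could receive both "empty" and "infected" entries while remaining free of rhizobia.

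The exclusion rule makes that risk costly. Every tray contains an uninoculated BAP pot, so a consistent colour response could eliminate all eight trays as contaminated. The same error would inflate establishment in inoculated BAP plants, directly biasing the comparison of interest. Conversely, young or ineffective nodules can be white despite containing bacteria. Separate pots limit cross-contamination and randomisation deals with position, but neither corrects a scoring error caused by the treatment.

The sheet should be revised before issue so that helpers record only "pink" or "not pink" and drop no trays at harvest. Have them also set aside intact swellings from each group that forms them, labelled by pot, for surface sterilisation, colour scoring and plating. If rhizobial recovery follows colour, the pink counts can stand as infected nodules. If it does not, estimate establishment from the fraction actually occupied in each treatment. A tray should be dropped only when rhizobia are confirmed in its uninoculated plants.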